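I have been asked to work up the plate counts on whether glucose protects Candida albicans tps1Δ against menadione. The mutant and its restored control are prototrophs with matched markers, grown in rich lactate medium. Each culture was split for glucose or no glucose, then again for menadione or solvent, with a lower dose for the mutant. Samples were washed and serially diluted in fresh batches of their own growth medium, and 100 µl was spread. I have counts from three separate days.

Can I simply divide stressed counts by unstressed counts? With tps1Δ, I would hesitate if the cells had passed through PBS, where they can die from what appears to be hypoosmotic shock. When that loss differs between stressed and unstressed samples, it stays in the ratio and can distort protection. But these cells were washed and diluted in their own growth medium. They met no drop in osmotic strength in the tubes, and medium is the very reference I would judge another diluent against. The ordinary calculation is right, so I'll get on with it.

First, I'll choose plates with well-separated colonies, roughly 30 to 300, using earlier dilutions for heavily killed samples. If a sample gave no colonies at all, I'll record it as below the detection limit.

Second, I'll convert to colony-forming units per ml by multiplying colonies by the total dilution factor and dividing by 0.1 ml. Duplicate plates get averaged, since they describe the same sample.

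Third, I'll divide each menadione value by the solvent value for the same strain, pretreatment and day. That gives survival and allows for any extra growth during the glucose pretreatment.

Fourth, I'll divide survival with glucose by survival without it, within each strain and day. A ratio above one indicates protection, and a ratio below one indicates sensitization. I'll also see whether survival without glucose leaves room to detect movement in both directions.

Fifth, I'll plot the three log ratios for each strain with their mean and confidence interval, treating days as the replicates. A wide interval spanning zero will mean that the effect is unresolved.

Finally, I'll label each strain with its dose. Raw survival percentages aren't comparable across different doses, so I'll report whether glucose helped or harmed each strain at its own dose. The counts I have will do for this.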